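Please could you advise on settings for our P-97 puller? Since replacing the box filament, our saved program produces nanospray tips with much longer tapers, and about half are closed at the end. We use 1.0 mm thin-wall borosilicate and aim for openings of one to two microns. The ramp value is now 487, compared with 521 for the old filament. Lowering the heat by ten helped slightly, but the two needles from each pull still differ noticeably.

Your heat is probably still too high. The ramp fell by 34, so set the heat 34 below the original program value, keeping your old offset from ramp. Unequal needles also suggest a misaligned filament.

- With the filament cold, check that it is square and centered over the air jet, with the jet 2 to 3 mm below it and the glass through the middle of the box. Mark left and right needles, since a consistently longer side points to misalignment.
- Repeat the ramp test after any adjustment, then pull three to five pairs.
- If tips remain long or closed, lower heat in steps of 5, then velocity in steps of 2 to 3, changing one at a time.

If pulls stay erratic, replace the desiccant and check the filament clamps. Meanwhile, you can clip closed tips under a microscope.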